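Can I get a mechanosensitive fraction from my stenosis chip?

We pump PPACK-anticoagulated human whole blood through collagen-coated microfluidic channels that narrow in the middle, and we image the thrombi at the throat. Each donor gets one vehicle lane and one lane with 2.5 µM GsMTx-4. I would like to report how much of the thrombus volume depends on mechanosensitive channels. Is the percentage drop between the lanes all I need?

Best answer: That drop can overstate it. Your dose of GsMTx-4 also cuts calcium responses through P2X1, the platelet's ATP-gated channel, by about 40%. P2X1 supports thrombus growth in whole blood, so your lanes differ in two pathways.

Add a lane with 1 µM NF449 to block P2X1 fully (N), and another with NF449 plus GsMTx-4 (NG), matching solvents throughout. P2X1 is now silent on both sides of the comparison. For each donor, calculate 100 × (1 − NG/N) from the volumes, and report it as the P2X1-independent, GsMTx-4-sensitive percentage, relative to NF449 alone.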